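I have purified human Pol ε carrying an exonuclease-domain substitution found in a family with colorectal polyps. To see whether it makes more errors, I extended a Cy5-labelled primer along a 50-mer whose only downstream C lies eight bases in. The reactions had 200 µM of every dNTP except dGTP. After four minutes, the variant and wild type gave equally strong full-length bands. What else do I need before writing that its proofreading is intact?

You need a different template base. Under these conditions, wild-type Pol ε readily puts A opposite C and carries on, about as often as an enzyme with no exonuclease activity. Your bands could therefore match even if the variant had lost proofreading entirely.

Order three new 50-mers with a unique A, G or T in the copied region, and leave out dTTP, dCTP or dATP respectively. Stay at 200 µM for the rest, because physiological concentrations can erase the difference you are seeking. Add an exonuclease-dead control, equalise polymerase activities using all four dNTPs, and provide several hundred times more primer-template than enzyme.

Quench samples after one, two, three and four minutes at 37 °C. Score bypass as 100 × full-length / (full-length + stalled), without counting unextended primer. Average the values if they stay level while products grow and primer remains plentiful. An upward drift calls for less enzyme or shorter times.

Not every lab sees the same pattern, so check that your controls differ on each template. Where they do, variant bypass near the exonuclease-dead level supports a proofreading defect.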